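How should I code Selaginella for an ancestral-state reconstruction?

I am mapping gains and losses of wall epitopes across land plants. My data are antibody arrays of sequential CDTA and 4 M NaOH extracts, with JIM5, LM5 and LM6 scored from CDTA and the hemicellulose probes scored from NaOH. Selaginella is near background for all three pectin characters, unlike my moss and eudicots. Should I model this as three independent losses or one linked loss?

Code those characters as unknown for now, because either model could be fitting an extraction artifact. In spikemosses, it takes NaOH to release most of the detectable homogalacturonan, galactan and arabinan. You scored the extract in which little is expected.

Probe your NaOH arrays with JIM5, LM5 and LM6. Don't skip JIM5 on the grounds that alkali removes methyl esters, as it can still bind after 4 M NaOH. Since labs get differing results with it, run LM19 alongside to catch unesterified homogalacturonan. Do the same for your other untested taxa, because extractability varies by lineage.

Using unsaturated spots matched for starting wall mass, compute NaOH / (CDTA + NaOH) for each antibody to see where its signal lies. Score an epitope as present if either extract gives genuine binding. You can confirm doubtful spots by checking that graded doses of a polymer-specific enzyme reduce them relative to buffer.

If both extracts are blank, immunolabel sections and measure sugars in the starting wall, extracts and residue before proposing a loss. Then run the reconstruction.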